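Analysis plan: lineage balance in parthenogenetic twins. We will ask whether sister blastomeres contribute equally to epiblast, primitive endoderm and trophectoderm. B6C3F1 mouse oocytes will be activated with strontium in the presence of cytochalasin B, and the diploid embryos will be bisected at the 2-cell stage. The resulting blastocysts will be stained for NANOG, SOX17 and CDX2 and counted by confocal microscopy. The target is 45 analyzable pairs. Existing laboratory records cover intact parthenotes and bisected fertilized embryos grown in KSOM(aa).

Those records will not determine sample size, because bisected parthenotes can largely fail in KSOM(aa) that sustains both recorded groups. As this finding rests on one laboratory, yield will be measured locally.

A preliminary stage will compare two commercial single-step human IVF media, SAGE 1-Step and GM501, with 25 bisected parthenotes each from common activation batches. Intact parthenotes will serve as activation controls only. Pairs forming two, one or no blastocysts at 72 hours will be reported by medium, and selection will rest on q, the proportion forming two. If both media perform poorly while controls develop, another will be tried.

Oocyte number will then be fixed at 45/(a × s × q × r), using the lower confidence bound of q. The terms a, s and r denote diploid 2-cell yield, pair survival after bisection and pair recovery through imaging.

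For each lineage, the higher-to-lower sister ratio will be compared with random binomial partitioning, with zeros reported separately. Roughly twofold epiblast imbalance is expected and will not be treated as culture failure.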